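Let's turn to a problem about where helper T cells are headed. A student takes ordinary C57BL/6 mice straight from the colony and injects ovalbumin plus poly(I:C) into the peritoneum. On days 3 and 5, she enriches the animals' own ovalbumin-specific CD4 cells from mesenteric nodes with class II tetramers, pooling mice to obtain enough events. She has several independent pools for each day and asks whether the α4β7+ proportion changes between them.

You would hesitate if she had begun by injecting 50,000 or more naive OT-II cells. That lifts the day 3 α4β7+ proportion above what a small transfer gives, and the lift fades by day 5, distorting the time course. But look at whose cells these are. They belong to the mice themselves, so nobody has raised the precursor number. She can do the ordinary thing: calculate the positive percentage among tetramer-binding cells in each pool, compare the days, and report the difference with its confidence interval.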